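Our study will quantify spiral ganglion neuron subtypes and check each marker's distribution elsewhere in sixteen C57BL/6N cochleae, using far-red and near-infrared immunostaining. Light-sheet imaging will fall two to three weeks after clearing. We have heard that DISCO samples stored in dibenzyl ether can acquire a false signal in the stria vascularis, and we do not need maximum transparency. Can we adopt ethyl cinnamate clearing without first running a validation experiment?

Yes. In mouse cochleae, ethyl cinnamate gives more reliable labelling and better signal-to-background than DISCO, and both signal and background can stay stable over a wait like ours. By contrast, almost all stained cochleae from pigmented mice develop nonspecific strial fluorescence after more than one to two weeks in dibenzyl ether, with storage in that solvent the leading suspect. It mainly affects our two channels and can exceed specific staining.

Decalcified, stained specimens will receive one hour each in 20, 40, 60, 80 and 100% ethanol at room temperature. They will spend a night in fresh 100% ethanol and at least another in ethyl cinnamate. We accept somewhat reduced transparency and possibly visible pigment.

To assess any strial labelling, controls without primary antibody will accompany the study and be imaged at fixed settings on day one and with the samples. Fluorescence that rises in them will be scored as nonspecific.

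Advance checks would be needed for storage beyond several weeks, or for storing DISCO-cleared specimens in ethyl cinnamate. Neither applies, so we will adopt it directly.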